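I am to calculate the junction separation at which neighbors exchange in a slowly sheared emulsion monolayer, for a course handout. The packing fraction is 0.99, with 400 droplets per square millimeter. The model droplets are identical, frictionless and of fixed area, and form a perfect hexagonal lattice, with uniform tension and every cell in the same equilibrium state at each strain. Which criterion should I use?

Coarsening is the usual worry under slow shear, but fixed droplet areas exclude it.

What gives me pause is inferring a local event from the gentleness of the overall drive. A slowly loaded material can contain parts that move suddenly. In real, confined polydisperse emulsions, contacts can collapse with about one junction width of flat film left, so waiting for junctions to touch predicts yielding too late. Nobody knows why.

For that error to arise, though, contacts must depart from the ideal lattice's sequence of equilibrium shapes. Mine follow that sequence by definition. This is the textbook case, in which a film shrinks continuously until its junctions meet.

I will therefore use the touching criterion, ℓ = α√((1−φ)/ρ), with α ≈ 2.0. Entering φ = 0.99 and ρ = 400 per square millimeter puts the junction centers about 10 micrometers apart at exchange.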